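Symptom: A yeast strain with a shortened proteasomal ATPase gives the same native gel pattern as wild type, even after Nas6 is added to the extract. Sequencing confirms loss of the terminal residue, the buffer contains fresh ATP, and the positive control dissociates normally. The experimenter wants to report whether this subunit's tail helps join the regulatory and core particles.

The customary one-residue truncation assumes that displacing the terminal carboxylate disables an HbYX tail, but some stabilizing function can survive. This edit confers Nas6 sensitivity for Rpt3 and Rpt5 while missing the contribution of Rpt2.

Treat the result as inconclusive. Rebuild the strain without the last three residues and repeat the titration beside wild type. Removing any one of these motifs leaves living cells with adequate 26S. Look for depletion of doubly capped particles together with accumulation of free regulatory particle, and expect a comparatively small shift for Rpt2.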